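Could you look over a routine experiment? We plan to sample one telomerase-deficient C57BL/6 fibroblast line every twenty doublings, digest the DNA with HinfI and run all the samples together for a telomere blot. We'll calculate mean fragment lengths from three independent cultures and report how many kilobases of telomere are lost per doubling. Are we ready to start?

Your readout includes more than the thing you're naming, and that ordinarily makes an estimate too large. Calipers on a mouse's cheek, for instance, overstate a small tumor because they span muscle too. Mouse HinfI fragments include roughly 10 kb of subtelomeric DNA, so they can match human fragments while holding far fewer repeats.

To mislead you, though, that extra length has to survive into the number you report. Yours is a difference within one line. The same subtelomeres are present at every sampling, so they raise the whole plot without changing its slope.

Go ahead as written. Plot mean fragment length against doublings for each culture, and report the rate of loss from the uncorrected slopes.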